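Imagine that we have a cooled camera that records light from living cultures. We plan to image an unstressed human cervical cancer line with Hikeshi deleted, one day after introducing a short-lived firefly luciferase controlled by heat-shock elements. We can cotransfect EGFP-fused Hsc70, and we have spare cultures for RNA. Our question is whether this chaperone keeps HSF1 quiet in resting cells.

Most people would add ordinary EGFP-Hsc70 and wait for the picture to dim. Expect it to brighten. In resting HeLa cells without Hikeshi, the reporter is already several times brighter than normal, and untargeted Hsc70 adds to that. So does Hsc70 bearing a nuclear export signal. Attach a nuclear localization signal, however, and the light falls steeply with dose. Hikeshi is the import carrier, and when it is missing, you have to provide the way into the nucleus yourself.

So make the nuclear version your test construct. Plate equal numbers of cells, and transfect the next day with a fixed amount of reporter and increasing amounts of that construct. Hold total DNA constant with control vector. Set up the same series for the untargeted and exported forms, which show you what location contributes. In a few more wells, put Hikeshi back as a separate rescue. A day later, image everything at the same exposure, subtract background, and express each well relative to vector alone.

Now, what has the camera measured? It has measured the activity of an enzyme, and this enzyme is an HSP70 client. The brighter wells might contain better-preserved luciferase or more active HSF1. Take your spare cultures, transfect them identically, and measure HSPA1A and DNAJB1 by qPCR.

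You can also question the enzyme directly. Express the same luciferase from a constitutive promoter, with and without extra chaperone. The following day, block translation with 25 μg/ml cycloheximide for two hours at 37°C. Light from treated wells divided by light from untreated wells tells you how much activity survives in each condition.

Then return to the cultures that received nuclear Hsc70. When they show both a dimmer image and fewer target transcripts, answer our question with a yes.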